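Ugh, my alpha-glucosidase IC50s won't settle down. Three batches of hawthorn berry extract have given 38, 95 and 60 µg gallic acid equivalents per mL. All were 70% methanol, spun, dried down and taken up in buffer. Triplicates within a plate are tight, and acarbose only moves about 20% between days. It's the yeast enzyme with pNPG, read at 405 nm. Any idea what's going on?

My best bet is that your batches contain different proportions of larger procyanidins. These inhibit the yeast enzyme strongly, but Folin counts weakly active phenolics too, so equal gallic acid equivalents needn't mean equal potency. I'd consider these causes in order:

1. Redissolution varies. Dried tannins often dissolve incompletely in buffer. Dry below 40 °C, dissolve in DMSO and dilute to 1% or less, with matched controls.
2. The extracts age differently. Procyanidins oxidise near neutral pH, so freeze aliquots in DMSO and dilute just before use.
3. Protein or timing varies. Tannins are much more sensitive to this than acarbose, so fix the enzyme lot, amount and preincubation, say ten minutes.
4. The fruit differs. Ripeness and seed content matter, so extract from one well mixed powder.

First, run all three batches on one plate with fresh Folin readings and enzyme-free colour blanks. If they converge, suspect assay conditions, or ageing if all have weakened. If they still differ, make three extracts from one powder and split each before drying, taking half up in buffer and half in DMSO. Agreement only in DMSO points to redissolution.

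Also try adding 0.1% BSA. A large loss of potency suggests nonspecific tannin binding. If scatter persists, remove tannins on polyamide and report activity before and after. If tannins don't explain it, compare the batches on a Coomassie gel and, if you see a band, reassay with the protein removed. Methanol extracts of apple can retain protein that appears to inhibit some other enzymes, though this may not apply to hawthorn or glucosidase.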